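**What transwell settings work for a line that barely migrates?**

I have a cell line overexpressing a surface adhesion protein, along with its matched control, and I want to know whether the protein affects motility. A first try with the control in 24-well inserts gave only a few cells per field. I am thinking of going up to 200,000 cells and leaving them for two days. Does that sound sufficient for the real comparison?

**Best answer**

You would get more cells, but possibly the opposite conclusion. That many cells cover the membrane, where even a perfect suspension can reaggregate. The stickier line then stays on top and looks less motile.

Seed about 20,000 cells per insert, however slow the line, and run 200,000 alongside to measure migration under crowding. Pilot both lines, since the control cannot show you what the overexpresser will do. Try 4, 8 and 16 hours as starting guesses, staying below the doubling time.

Look at the upper surface before swabbing. Choose the earliest countable time at which both sparse cultures are still mostly single cells. If numbers are low, count entire membranes and add inserts before adding cells or hours.

Divide test counts by control counts separately for each density at the same time. Similar ratios make crowding an unlikely explanation. If the ratio shifts or crosses one, report both without pooling, and use the sparse value for individual motility. Dense assays do not always mislead, and this comparison tells you whether yours does.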